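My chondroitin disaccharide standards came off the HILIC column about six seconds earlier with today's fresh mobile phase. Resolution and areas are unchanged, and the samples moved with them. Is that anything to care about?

No, six seconds is normal for a fresh batch of mobile phase. HILIC retention responds to tiny differences in water content and buffer strength, and with samples tracking the standards and resolution and areas unchanged, your results are fine.

Assign peaks against today's standards, check that they still fall inside any automatic integration windows, and carry on. It would only deserve attention if retention kept drifting through a sequence or neighbouring peaks began to merge.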